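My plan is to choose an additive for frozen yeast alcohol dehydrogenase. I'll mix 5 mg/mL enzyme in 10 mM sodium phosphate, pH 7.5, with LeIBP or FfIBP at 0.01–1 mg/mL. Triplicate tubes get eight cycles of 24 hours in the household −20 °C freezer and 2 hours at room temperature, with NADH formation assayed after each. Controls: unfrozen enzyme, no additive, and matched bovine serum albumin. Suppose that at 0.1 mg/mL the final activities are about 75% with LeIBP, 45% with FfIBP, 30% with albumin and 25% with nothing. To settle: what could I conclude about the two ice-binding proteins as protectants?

Your enzyme is first concentrated between ice crystals, where it meets ice surfaces and a buffer that can acidify as disodium phosphate crystallises. It can then dissociate, lose zinc, unfold or aggregate. Some acid damage is plausible even at 10 mM phosphate, but every frozen tube has the same buffer, and 0.1 mg/mL of additive contributes almost no buffering. This limits what you can say about mechanism and other buffers without undermining the comparison.

On thawing, some enzyme may stay on the wall or in a precipitate and miss the pipette. At 5 mg/mL, wall adsorption is far too small to explain a 50-point difference, and albumin controls for simple surface coating. Precipitated enzyme is a real loss of the kind you want to prevent, so gentle mixing before sampling is enough. The large dilution into the assay then leaves very little additive to affect NADH formation, making the initial rate a fair measure of surviving activity.

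The ice-binding proteins might themselves deteriorate over eight cycles. To explain the ranking, FfIBP would have to lose much of its function while LeIBP survived. That seems unlikely for compact proteins that work at ice surfaces and are stable at room temperature. Even if it happened, it would count against FfIBP as an additive for repeated freezing. Early protection followed by an accelerating decline in your cycle-by-cycle data would hint at it.

You could conclude that LeIBP is the better protectant at 0.1 mg/mL under these conditions, preserving three times the activity left without additive, while FfIBP gives modest protection. Both exceed albumin, so the benefit goes beyond simply adding protein. Inhibition of ice recrystallisation is a plausible explanation, although these assays do not establish it. I would choose LeIBP and use your concentration series to find the lowest dose that gives near-maximal protection.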